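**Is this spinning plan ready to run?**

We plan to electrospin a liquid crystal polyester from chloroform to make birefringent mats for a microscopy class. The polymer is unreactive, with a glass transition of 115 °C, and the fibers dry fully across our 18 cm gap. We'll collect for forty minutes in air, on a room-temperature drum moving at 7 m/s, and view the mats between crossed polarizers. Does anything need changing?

**Best answer**

You are relying on order created in the jet to survive on the drum, so ask what holds it there. When a chemical reaction has to fix a soft structure, cool conditions can slow the fixing more than they slow the sagging. That is probably why soft liquid crystal acrylate oligomers, photocured in air, can keep better shape and alignment on a drum warmed to about 50 °C.

For that to apply, though, there must be a cure to accelerate. Your polymer has none. It lands dry and roughly 90 degrees below its glass transition, so whatever orientation it arrives with is already frozen in. Leave the drum at room temperature, collect for your forty minutes, and take the mats straight to the polarizers.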